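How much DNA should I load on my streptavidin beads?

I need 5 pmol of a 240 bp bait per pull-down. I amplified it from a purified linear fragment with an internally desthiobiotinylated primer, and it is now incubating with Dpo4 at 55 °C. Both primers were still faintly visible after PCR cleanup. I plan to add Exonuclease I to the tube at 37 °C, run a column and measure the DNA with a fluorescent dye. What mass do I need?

You need about 0.8 µg, provided it is all bait. Your plan may break that assumption: at 37 °C, Dpo4 can extend leftover primers into duplex dimers that escape Exonuclease I, inflate the reading and compete for beads.

Since your primers are visible, put the reaction through a column straight from 55 °C to remove polymerase and dNTPs. Then restore magnesium-containing buffer, digest and repurify. Reserve same-tube digestion for PCRs with undetectable primers. This advice rests on limited observations, so confirm by PAGE that nothing shorter accompanies the bait before quantifying it.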